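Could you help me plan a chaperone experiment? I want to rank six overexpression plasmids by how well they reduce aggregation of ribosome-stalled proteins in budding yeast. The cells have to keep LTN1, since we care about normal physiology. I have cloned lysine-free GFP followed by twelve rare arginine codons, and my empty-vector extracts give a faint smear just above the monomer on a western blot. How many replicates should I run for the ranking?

Change the reporter before planning replicates. Your smear probably represents alanine-threonine (CAT) tailing, which lysine removal permits without guaranteeing aggregates. Lysine-free GFP accumulates poorly, so your plasmids may have no visible aggregates to reduce.

Use HA-tagged Protein A ZZ, with every lysine changed to arginine, followed by a hammerhead ribozyme and in-frame GFP without an intervening stop. Keep this carrier and stall together, because their separate contributions are unknown. Check that stop-codon versions with and without lysines accumulate similarly. Start ranking only when empty-vector extracts show a second, much slower smear.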